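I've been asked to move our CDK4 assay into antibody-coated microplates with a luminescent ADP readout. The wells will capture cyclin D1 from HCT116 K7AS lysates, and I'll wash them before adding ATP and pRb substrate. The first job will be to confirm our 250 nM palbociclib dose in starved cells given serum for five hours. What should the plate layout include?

A coated well is still a pull-down, so I expect the same trouble as with beads. After this treatment, cyclin D1 capture retains kinase activity and T172 phosphorylation, while p21 capture shows both dropping. That recurs on blots, but I have no measured effect size to use as a threshold. I'll coat matching wells with anti-p21 and report two values. I'll also blot lysate for pRb phospho-T826, checking serum induction and drug suppression myself because the precedent is slim. That blot will decide the dose, however bright the cyclin D1 wells remain.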